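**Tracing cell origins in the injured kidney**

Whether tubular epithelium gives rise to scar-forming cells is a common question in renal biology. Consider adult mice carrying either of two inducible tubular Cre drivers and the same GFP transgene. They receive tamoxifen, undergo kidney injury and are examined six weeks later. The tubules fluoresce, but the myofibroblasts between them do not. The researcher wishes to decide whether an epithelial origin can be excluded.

Such images arise through recombination followed by sustained reporter expression, and either can fail whichever driver is used. For example, CAG-CAT-EGFP can leave postnatal olfactory neurons unmarked amid marked neighbours with P0-Cre or Wnt1-Cre, while P0-Cre with ROSA26-lacZ marks some. Laboratories disagree, so check the kidney itself. Repeat the trace with a reporter of different locus and promoter, including a ROSA26-targeted line. Exclude ancestry only after showing that the reporter recombines efficiently in adult tubules and, following germline recombination, labels nearly all myofibroblasts six weeks after injury.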